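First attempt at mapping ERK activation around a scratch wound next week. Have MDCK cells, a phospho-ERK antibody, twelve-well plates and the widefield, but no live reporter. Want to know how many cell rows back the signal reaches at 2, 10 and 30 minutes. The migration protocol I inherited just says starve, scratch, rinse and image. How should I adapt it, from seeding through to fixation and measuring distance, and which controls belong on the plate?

Run a fixed time course with one plate per time point. Seed about 200,000 cells per well, grow to confluence and starve overnight in 0 to 0.5% serum.

Scratch with a P200 tip and skip the rinse, since fresh medium and shear activate ERK. Stop with an equal volume of 8% formaldehyde for 15 minutes, permeabilise in ice-cold methanol for ten, then block and stain for phospho-ERK with DAPI.

Give each plate triplicate scratches, unscratched wells, an EGF positive (50 ng/ml, five minutes), a scratch pretreated with U0126 (10 µM, 30 minutes) and a secondary-only well.

At constant exposure, plot each cell's intensity against distance from the edge. Count rows until the median drops below the unscratched 95th percentile, tiling outwards far enough to reach baseline.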